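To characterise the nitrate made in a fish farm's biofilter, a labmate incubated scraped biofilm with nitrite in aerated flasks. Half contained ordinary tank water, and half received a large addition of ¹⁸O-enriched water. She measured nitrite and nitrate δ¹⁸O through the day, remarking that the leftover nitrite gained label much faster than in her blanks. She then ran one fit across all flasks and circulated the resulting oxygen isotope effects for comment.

Give each flask its own fit, then plot the estimates against the δ¹⁸O of its water. The contrast with the blanks suggests that this biofilm promotes oxygen exchange between nitrite and water. If the model captures that imperfectly, the apparent isotope effects can vary with enrichment, and a single fit will return a plausible but biased blend. Whether biofilters behave this way is uncertain, and the plot is how to find out.

Two levels make a trend hard to judge, so repeat with triplicates in unlabelled, +25, +55 and +110‰ water, sharing each scraping across them. Describe exchange by k(δwater + εeq − δnitrite), keeping εeq at its abiotic equilibrium value and fitting the biological addition to k. Plot E = ⅔εoxidation + ⅓εwater as well. This net effect on new nitrate is easier to pin down than either part, yet it can also drift.

Merge the flasks only if nothing trends. Otherwise, try a range of shared, fixed k values and state any unresolved drift as uncertainty in the model.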